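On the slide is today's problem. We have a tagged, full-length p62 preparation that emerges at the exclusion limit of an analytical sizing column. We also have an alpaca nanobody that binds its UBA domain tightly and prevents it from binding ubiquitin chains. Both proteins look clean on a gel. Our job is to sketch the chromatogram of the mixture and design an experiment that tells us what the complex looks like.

Many of you will draw the same early peak, reasoning that PB1 makes the polymer and the nanobody merely decorates the far end. Draw a much later peak as well. A UBA nanobody can take p62 oligomers apart while PB1 remains intact, and that loss of size overwhelms the 13 kDa or so that each nanobody contributes. We know this from only one nanobody, and the mechanism is unresolved, so we must measure it for ours.

Begin by marking the two ends of the possible shift. Inject wild type, then the oligomerization-defective K7A/D69A mutant carrying the same tag. The mutant is your ruler, because a partly disordered protein does not run like globular standards.

Next, inject nanobody alone, followed by mixtures with constant p62 and rising nanobody. Finish with more nanobody than subunits and a free concentration far above the dissociation constant. Collect without gaps until free nanobody has eluted, paying most attention to the mutant's position and the fractions just before it.

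Now run gels. Full-length p62 turning up late supports disassembly. Fragments suggest proteolysis, and missing protein suggests precipitation. Even perfect overlap with the mutant does not establish a monomer.

Then seek independent evidence. Count large particles on negative-stain grids, and count p62 puncta in cells expressing the nanobody, with and without bafilomycin A1. If puncta stay scarce when lysosomes are blocked, faster clearance is an unlikely explanation, though competition with ubiquitin could still contribute.

Why does this matter? Autophagy needs crowded LC3-interacting motifs, so a degrader that disperses p62 may work only where the cargo does the crowding. Test that with soluble, oligomeric and organelle-bound mCherry-GFP reporters, reading red-only puncta and protein loss. Use a direct fusion of p62 to the targeting module as your positive control, and confirm dependence on p62 and ATG5. For soluble cargo, look for a binder that leaves the polymer standing.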